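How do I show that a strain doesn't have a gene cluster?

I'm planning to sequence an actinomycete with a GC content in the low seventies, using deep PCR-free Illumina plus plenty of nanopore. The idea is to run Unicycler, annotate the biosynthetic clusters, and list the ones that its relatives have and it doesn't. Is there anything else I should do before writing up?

Yes, assemble the long reads on their own as well. Unicycler and hybrid SPAdes mostly use them to untangle a graph made from short reads, so sequence can be in your data and never reach your contigs. Past roughly 70% GC, that can cost you whole clusters and more than a tenth of the genome, PCR-free or not. The culprit might be weak Illumina coverage or the handling of repeats, but the procedure is the same either way.

Cluster loss is documented in Pseudonocardia with older nanopore reads, while hybrids at 30–68% GC can be almost complete. Reports from different labs don't all agree, so find out for your strain.

First, collect about 70× of long reads, discard any under 500 bases or below mean Q9, and run Canu.

Next, polish with the short reads in Pilon. This matters for older chemistry, but you will gain little with R10.4 at around 40× or above. Be wary of frameshifts where no short reads map uniquely, since Pilon can't correct those places.

Annotate both assemblies, because the long-read one can miss a small plasmid or cluster call too. Match clusters at the nucleotide level, as base errors can defeat protein searches.

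Then align the assemblies, leaving out contaminants and duplicated ends. If your hybrid is missing stretches with unbroken long-read coverage, move to the Canu assembly and add whatever read-supported sequence only the hybrid has. Otherwise stay with the hybrid.

Last, for clusters found in neither, map raw long reads to a close relative that has them. End-to-end coverage indicates presence. Good flanks, preferably bridged by reads, with no cluster-specific coverage support absence.

In your write-up, use "not detected in this assembly" plus the method for unresolved cases, and save "absent" for clusters on which both assemblies and the raw reads concur.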